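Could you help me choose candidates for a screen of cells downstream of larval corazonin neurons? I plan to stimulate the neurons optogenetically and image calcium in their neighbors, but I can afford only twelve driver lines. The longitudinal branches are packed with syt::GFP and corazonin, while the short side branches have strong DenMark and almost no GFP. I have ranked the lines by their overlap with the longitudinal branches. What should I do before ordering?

Keep the side branches' neighbors in contention, because your ranking could exclude real synaptic targets. Your syt::GFP may mostly mark dense-core vesicles carrying corazonin. However bright that signal is, clear-vesicle synapses elsewhere could go undetected.

First, cross in nsyb::GFP and costain for corazonin. Next, look for DenMark-positive branches with nsyb::GFP puncta but no peptide, and reserve lines for cells contacting them. Finally, verify output synapses there by serial immunogold electron microscopy. Evidence for this reporter bias comes from just one cell class, so treat those neighbors as candidates until you have checked.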